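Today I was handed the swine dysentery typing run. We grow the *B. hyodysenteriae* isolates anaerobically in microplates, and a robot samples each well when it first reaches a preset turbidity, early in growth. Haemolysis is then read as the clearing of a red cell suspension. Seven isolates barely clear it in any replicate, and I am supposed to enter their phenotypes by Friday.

Each trace comes from a single early harvest, so my replicates all repeat the same snapshot. A strain that becomes strongly haemolytic only in denser culture would look just like these seven. The usual working densities, OD600 0.25 and 0.55, won't transfer directly to our reader, so I'll choose two triggers from growth curves. At each, I'll sample the candidates plus strong and weak controls, going later if activity keeps rising. Only isolates clearly below the strong reference throughout get called weak. Any that catch up are strong and density dependent. Meanwhile, all seven stay unresolved.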